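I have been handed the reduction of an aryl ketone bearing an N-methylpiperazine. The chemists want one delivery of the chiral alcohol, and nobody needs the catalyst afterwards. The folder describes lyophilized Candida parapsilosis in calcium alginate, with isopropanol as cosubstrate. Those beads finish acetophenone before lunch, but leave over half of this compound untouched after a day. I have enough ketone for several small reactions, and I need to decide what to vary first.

The acetophenone result tells me the cells are active, but an easy ketone hides differences between gels. With a slow one, fresh zinc alginate can go substantially further than calcium alginate, sometimes by tens of percentage points. I will vary the gelling ion first.

My instinct says that zinc will poison the yeast or be tied up by the amine. Yet the benefit can survive both a long cure and a piperazine substrate. This yeast's carbonyl reductase is a zinc enzyme that also regenerates NADH from isopropanol, so viability may hardly matter. That explanation is untested, and permeability could contribute. Zinc beads do wear out faster on reuse, but I need only one run.

1. I will dissolve 0.8 g sodium alginate in 40 mL water at 50 °C and let it cool.
2. I will add 4 g lyophilized cells in 20 mL water and stir for an hour.
3. I will drip half into chilled 2% w/v zinc chloride and half into chilled 2% w/v calcium chloride, aiming for 1.5–2 mm beads.
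4. Both lots will cure for 12 hours and get three washes in 50 mM Tris, pH 7.5.
5. I will shake 0.3 g beads per mL of 25 mM Tris, pH 7.0, with 10 mM ketone and 4% v/v isopropanol at 30 °C.
6. I will include free cells at identical biomass and ketone concentration, since otherwise I could mistake a loading effect for a benefit of entrapment.
7. I will measure conversion at 2, 4, 8 and 24 hours and confirm enantiomeric excess before scaling up the better batch.

The evidence for zinc is narrow and the recipe is unoptimized, so my own curves will decide. If the chemists later want prolonged recycling, I will return to calcium.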